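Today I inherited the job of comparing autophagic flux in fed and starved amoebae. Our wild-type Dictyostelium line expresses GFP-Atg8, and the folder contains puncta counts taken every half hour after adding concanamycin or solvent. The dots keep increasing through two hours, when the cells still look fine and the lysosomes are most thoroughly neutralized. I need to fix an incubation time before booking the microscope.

A green dot counts the same whether it is an autophagosome or a clump of reporter caused by the drug. Healthy cells and neutral lysosomes cannot tell me which kind is accumulating, so I cannot justify two hours yet.

I need cells that cannot make autophagosomes. I will repeat the series with an atg1 knockout carrying our reporter alongside wild type, both fed and starved, watching the starved knockout's viability. At each time I will subtract mean solvent counts from mean drug counts. That way, aggregates the knockout already had will not mislead me.

My earliest usable time is when lysosomes are impaired and the wild-type difference is reliably positive. My latest is when the knockout's difference starts leaving zero, or sooner if counts saturate or cells suffer. I will pick one time inside those bounds for both media, even if the block is still partial. At that exact time, the knockout's confidence interval must exclude any effect big enough to alter my comparison. If the bounds leave no room, I will change the dose or drug.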